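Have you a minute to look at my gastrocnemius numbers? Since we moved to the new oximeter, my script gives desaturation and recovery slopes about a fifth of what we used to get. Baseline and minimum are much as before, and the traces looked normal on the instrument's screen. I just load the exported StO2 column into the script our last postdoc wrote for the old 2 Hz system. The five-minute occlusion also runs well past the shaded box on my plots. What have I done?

Most likely the new oximeter exports at 10 Hz and the script still assumes 2 Hz. That stretches time fivefold, so slopes fall to a fifth and the occlusion overruns its box, while baseline and minimum stay the same. Your recordings should be fine.

To confirm, check the export's timestamps or count the rows between inflation and release. Five minutes is 600 rows at 2 Hz and 3,000 at 10 Hz. Then fix the script:

- Set the sampling rate to the confirmed value or, better, read time from the file.
- Look for anything written as a number of rows, including the baseline, smoothing, slope windows and shaded box. A 20-row fit used to cover ten seconds and would now cover two.
- Rerun every file from the new machine. Just multiplying the slopes by five won't do, because the windows may have fallen on the wrong part of the trace. Areas and time to peak need redoing too.

Afterwards, the box should end where StO2 starts to rebound, and a slope worked out by hand should match the script's. If you plan to pool old and new data, test a few people on both machines if you can, since oximeters differ even with the timing right.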